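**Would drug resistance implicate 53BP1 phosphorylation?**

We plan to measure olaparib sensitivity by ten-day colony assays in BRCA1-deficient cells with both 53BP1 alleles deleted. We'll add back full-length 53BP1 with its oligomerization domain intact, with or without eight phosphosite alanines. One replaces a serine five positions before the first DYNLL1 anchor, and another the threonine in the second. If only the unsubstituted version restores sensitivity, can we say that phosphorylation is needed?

**Best answer**

People will ask about endogenous 53BP1 masking the result, but your deletion settles that. I'd look instead at the overlap between your edits and a binding surface. Residues can hold several jobs, and losing them all inflates the one under study. Removing TDP43's aromatic residues makes its droplets seem necessary for splicing, although two of those residues support splicing separately.

Here the other job is binding DYNLL1, whose loss makes BRCA1-deficient cells resistant to olaparib. Resistance could plausibly come from weaker DYNLL1 binding even if foci still form, with phosphorylation wrongly blamed.

The upstream alanine weakens binding even with its anchor untouched, probably by changing the bound strand, and its effect adds to the threonine's. Rebuild the mutant, leaving each anchor, at least five earlier residues and a small trailing margin unchanged. Make the two excluded substitutions individually and as a pair. Compare binding, foci and survival with the parent and an anchor-disabled version, and don't treat residual binding as proof that a substitution is harmless.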